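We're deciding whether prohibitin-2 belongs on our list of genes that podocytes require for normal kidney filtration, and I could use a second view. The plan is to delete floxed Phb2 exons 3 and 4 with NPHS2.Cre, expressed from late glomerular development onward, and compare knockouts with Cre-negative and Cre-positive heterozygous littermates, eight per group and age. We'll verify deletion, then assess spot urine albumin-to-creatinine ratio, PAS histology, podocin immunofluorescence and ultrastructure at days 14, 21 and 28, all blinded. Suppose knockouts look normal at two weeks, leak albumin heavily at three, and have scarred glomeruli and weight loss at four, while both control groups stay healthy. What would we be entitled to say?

Let's draw the timeline: Cre comes on late in glomerular development, things look normal at day 14, albumin leaks at day 21, and scarring follows by day 28. Could we be seeing a badly built filter that fails later? Mouse glomeruli keep maturing after birth, so a subtle contribution is possible. But a major assembly defect should show in the urine, podocin pattern or foot processes at two weeks. Normal findings favour failed maintenance, and either route would still mean podocytes need the gene.

Could Cre itself be responsible? Our Cre-positive heterozygotes carry the same driver and stay healthy, which makes that very unlikely. We might also wonder whether wasting inflates the urine ratio by lowering creatinine, but that modest effect cannot explain heavy leakage before the weight loss, or scarred glomeruli.

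So we put prohibitin-2 on the list. With deletion verified, we can say that mouse podocytes require Phb2 to maintain a normal filtration barrier, and that its loss causes progressive albuminuria and glomerulosclerosis, while one copy suffices over this period. We would need inducible deletion only to claim a requirement specifically in adult podocytes, and further work to say how the protein acts.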